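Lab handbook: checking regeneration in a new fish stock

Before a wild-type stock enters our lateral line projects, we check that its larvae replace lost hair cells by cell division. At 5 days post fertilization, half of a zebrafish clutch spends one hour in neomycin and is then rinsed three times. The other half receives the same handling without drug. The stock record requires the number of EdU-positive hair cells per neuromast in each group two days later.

Start EdU at washout, as usual.

1. Check the exposure time. With day-long gentamicin, EdU belongs in the drug bath, because precursors probably copy their DNA before washout. This treatment lasts one hour, so the proliferative peak, roughly 12 to 21 hours after injury, is still ahead.
2. Keep both groups in 500 µM EdU during recovery, which covers that peak.
3. Fix at 48 hours and stain for EdU, otoferlin and nuclei to identify newly born hair cells.
4. Compare per-larva averages between groups, since normal growth also contributes labeled cells.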